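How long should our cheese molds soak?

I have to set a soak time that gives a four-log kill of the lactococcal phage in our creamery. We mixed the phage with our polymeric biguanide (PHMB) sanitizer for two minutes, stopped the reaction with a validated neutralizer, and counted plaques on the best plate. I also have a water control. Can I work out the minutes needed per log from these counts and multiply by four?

**Best answer:** First find out whether you measured kill. PHMB can clump intact phages, and each clump makes one plaque. Clumps of 100 would imitate two logs of kill, so your soak could leave the molds infectious. Neutralizer validation misses this because its phage never meets active sanitizer.

Run three independent trials, sampling at 0, 2, 10, 20 and 30 minutes alongside water. Dilute each sample 50-fold into neutralizer and plate consecutive tenfold dilutions, going beyond the first you expect to be blank. For every plate, calculate:

Titer per mL = plaques × 50 ÷ (mL plated × dilution).

Titers should agree across dilutions and never climb over time by more than the water control varies. If either condition repeatedly fails, suspect aggregation and derive no soak time. Report kill as unquantifiable, with the highest well-supported titer at or after your contact time as minimum survival.

If both hold, use a tested time that reaches four logs, calling it a reduction in plaque-forming units. Evidence on clumping is sparse, and stable clumps could pass, so seek electron microscopy before promising kill.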